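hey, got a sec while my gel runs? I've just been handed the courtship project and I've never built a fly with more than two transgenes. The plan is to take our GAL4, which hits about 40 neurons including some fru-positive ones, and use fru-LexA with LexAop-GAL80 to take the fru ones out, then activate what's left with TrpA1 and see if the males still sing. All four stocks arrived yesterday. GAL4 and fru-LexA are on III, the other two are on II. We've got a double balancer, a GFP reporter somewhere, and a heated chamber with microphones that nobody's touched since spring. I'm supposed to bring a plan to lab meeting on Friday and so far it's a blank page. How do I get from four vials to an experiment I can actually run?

Build two stocks and cross them, with no recombination needed. One is UAS-TrpA1; GAL4, and the other is LexAop-GAL80; fru-LexA/TM6B. Allow about ten weeks.

Expand everything and cross each line to the double balancer now. Assuming it's Sp/CyO; MKRS/TM6B, cross transgene/Sp; +/TM6B males to +/CyO; transgene/MKRS virgins for each pair. Keep Curly, Humeral offspring lacking Sp and Stubble, and intercross them. Then cross the two finished stocks and test balancer-free sons. Keep fru-LexA heterozygous in test males, since the usual knock-in disrupts fru.

Your controls are GAL4 with TrpA1 as the positive, each alone, the full genotype minus fru-LexA to catch GAL80 leak, and the full genotype unheated. Build a GFP version in parallel to confirm that the fru neurons really go dark, checking the reporter's chromosome first. Strongly driven cells may escape GAL80, so co-stain for FruM and compare with males lacking GAL80. If any escape, try a second LexAop-GAL80 copy.

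Raise flies at about 22°C, isolate males at eclosion, and test at four to seven days old. Record about 20 solitary males per genotype for ten minutes at 22°C and 30°C, measuring temperature inside the chamber.

Before Friday, test the microphones with a courting wild-type pair and set up GAL4 crossed to TrpA1, because everything depends on those males singing. If song survives subtraction, the remaining neurons can drive it, but only call them fru-negative once the imaging agrees. If it disappears, the fru ones are needed. Should heat prove troublesome, CsChrimson with retinal food is your fallback.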